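A comparison misleads when its reference changes in ways that nobody allowed for.

Exon arrays infer splicing from the difference between a gene segment's change and the whole gene's. If the software overstates the latter, probably by preferring bright probes, segments of declining genes falsely appear to be included more often.

Blots for the enzyme AKT often report its modified fraction. Hours of exposure to some inhibitors can deplete total AKT, for reasons still unknown, so the fraction overstates the real rise in modified protein.

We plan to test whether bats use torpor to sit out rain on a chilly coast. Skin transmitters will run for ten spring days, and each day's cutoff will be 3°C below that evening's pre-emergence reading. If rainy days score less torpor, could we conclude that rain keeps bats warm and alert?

This reference could respond to the very condition being tested, manufacturing a difference.

- Rain matches the expression change or inhibitor.
- The evening reading matches the gene estimate or total AKT.
- Apparent wakefulness matches false inclusion or the swollen fraction.

Colder departures on wet days would lower the cutoff, so the conclusion could be backwards.

Bats in cool climates can register cold skin for days, emergence included, so evening and modal anchors can both miss torpor. Give each bat one provisional cutoff, its 80th percentile over all days minus 3°C. Before comparing weather, check on each trace that this percentile is truly warm. Otherwise, report that bat's durations as lower bounds.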